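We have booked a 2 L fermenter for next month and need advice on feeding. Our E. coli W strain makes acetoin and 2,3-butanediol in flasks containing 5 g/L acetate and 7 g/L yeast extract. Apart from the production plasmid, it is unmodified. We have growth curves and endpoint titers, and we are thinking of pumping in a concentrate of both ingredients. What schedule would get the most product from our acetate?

That concentrate could raise your titer while converting very little acetate, since extract alone can account for almost all the product. A run without acetate would diagnose the problem, but the cure is a different medium.

1. Switch to a buffered mineral base with trace metals, 5 g/L acetate and 0.88 g/L aspartate.
2. Supply, per liter, 4.5 mg thiamine, 7.5 mg nicotinic acid, 6.8 mg pantothenate, 1.75 mg pyridoxine, 0.53 mg riboflavin, 0.075 mg biotin and 0.05 mg folate. Omitting these can cost about half your reactor yield, even if flasks barely suffer.
3. Move the plasmid into a host lacking ldhA and adhE. This is worthwhile even in an aerated vessel.
4. Passage twice in the new medium, then inoculate washed, exponentially growing cells at OD600 0.5.
5. Hold 30°C and pH 7, pulsing acetate alone back to 4 g/L. Aspartate is needed only at the outset.
6. Total both diols, deduct the total from an acetate-free run, and divide by acetate used.

Plan on a little under 0.1 g/g. The approach lacks confirmation by isotope tracing, so verify that product keeps accumulating once aspartate is gone.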